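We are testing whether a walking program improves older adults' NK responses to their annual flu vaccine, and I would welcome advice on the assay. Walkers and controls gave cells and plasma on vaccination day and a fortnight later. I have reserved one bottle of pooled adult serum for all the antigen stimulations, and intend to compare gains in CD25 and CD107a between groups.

Both groups could look flat, because that bottle's IgG already sustains both markers. CD25 tracks IgG and type I interferon, with no evident IL-2 requirement.

Compare gains in antigen-induced IFN-γ instead, using untreated and protein G-depleted serum from that bottle. Stratify by cytomegalovirus status, since an imbalance could mimic an exercise effect.

Assess antibodies separately by measuring CD107a on each participant's baseline cells with their before and after plasma, by vaccine type. Intramuscular vaccines can increase it.

Published findings are mixed, so first confirm that direction, and that depletion spares IFN-γ, in a few participants.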